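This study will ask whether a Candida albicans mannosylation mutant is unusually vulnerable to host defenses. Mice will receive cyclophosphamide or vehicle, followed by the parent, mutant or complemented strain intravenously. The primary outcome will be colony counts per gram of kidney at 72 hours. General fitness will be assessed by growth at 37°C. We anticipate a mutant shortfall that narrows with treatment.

The fitness check stops at 37°C, whereas healthy mice approach 38°C nightly and cyclophosphamide can lower their temperature by about 1°C. That cooling is the likely, though unproven, reason the drug rescues a heat-sensitive Histoplasma mutant in early lung infection. We will therefore check for the same problem in Candida kidney infection before interpreting burdens.

The first analysis will express mutant growth rate as a fraction of parent growth rate at 36, 37 and 38°C, using at least three independent runs with media verified to ±0.2°C. Agar dilution spots will accompany broth curves, which can understate a defect. A declining fraction corrected by complementation will count as heat sensitivity.

The second will summarize daytime and nighttime core temperatures separately for each arm, before and throughout infection.

The third will estimate each arm's deficit as the parent's mean log10 count minus the mutant's.

A reduced deficit will be read as supporting immune control when relative growth and viability are constant over the recorded temperatures. Selective failure at temperatures reached only by controls will be reported as probable restriction by body heat.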